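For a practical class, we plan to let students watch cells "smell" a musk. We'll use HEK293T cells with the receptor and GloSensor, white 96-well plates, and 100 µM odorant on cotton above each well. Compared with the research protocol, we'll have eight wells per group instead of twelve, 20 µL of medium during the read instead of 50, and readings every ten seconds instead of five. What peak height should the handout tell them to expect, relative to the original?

Best answer: Two of your changes only affect how much data you collect. The third brings the source closer to the detector by stripping away some of what the detector sits in. It's easy to calculate the benefit of a move like that, and easy to forget that the calculation treats the detector as a fixed instrument. Anything alive may work differently afterward.

On paper, your musk has less than half the depth to cross and less liquid to dilute it, so the handout would promise a taller peak. But the cells also have less reporter substrate, and may be more exposed to evaporation and rising salt concentration. Those are candidate explanations only. What's known is that the peak goes down, and your students would probably blame their transfection or their pipetting.

Expect something like one third of the original height. A thin layer weakens this vapor assay even when the odorant is hydrophobic. The evidence covers few receptors, so treat that fraction as a guide for yours.

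I would restore the volume before printing anything. Have students leave 50 µL of medium containing 4% GloSensor reagent in each well, which is about 1.6 mm deep. Get them to measure it with a pipette, controls included, so that every group is working at the same depth.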